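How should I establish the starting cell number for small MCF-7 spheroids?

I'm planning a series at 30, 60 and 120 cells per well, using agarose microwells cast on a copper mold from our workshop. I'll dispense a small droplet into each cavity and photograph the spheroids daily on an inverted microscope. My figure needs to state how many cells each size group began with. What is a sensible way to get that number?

Best answer: Measure what you deliver, then subtract what never joins the spheroid. Agarose wells made on copper can hold about 10 to 50 percent of the cells on their sides, and most of those are still off the bottom three days later. Your daily photographs will miss them, so a "60-cell" spheroid could really begin with 30.

For each size group, do the following:

1. Count the cells in several test droplets.
2. Seed about five spare wells in the same way.
3. Around two hours later, focus gradually from each rim down to the floor, counting all cells outside the aggregate. Repeat the next day.
4. Subtract that count from the number delivered.

If you find essentially no outlying cells, keep the wells and use the delivered count. If many remain overnight, the first alternative to try is agarose wells shaped by an air jet, checked the same way.

Until you have looked, label the groups "cells seeded" and regard those values as maximums. Afterward, give both seeded and starting numbers in the figure, with the counting time.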